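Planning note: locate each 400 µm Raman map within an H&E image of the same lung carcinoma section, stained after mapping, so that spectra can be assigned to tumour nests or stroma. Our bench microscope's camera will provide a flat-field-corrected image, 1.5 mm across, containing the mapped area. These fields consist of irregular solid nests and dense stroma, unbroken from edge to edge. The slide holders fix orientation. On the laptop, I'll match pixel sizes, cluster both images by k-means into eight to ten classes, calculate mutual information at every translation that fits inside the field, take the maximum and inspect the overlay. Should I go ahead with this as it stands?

Your map can move about 1.1 mm along each axis. Assuming a Raman step of 5 to 10 µm, that gives roughly 12,000 to 50,000 translations, each comparing 1,600 to 6,400 pixels, which is easy on a laptop. Searching them all also removes any danger of stopping at a local maximum.

Mutual information can be inflated by sparse counts, but ten classes give at most 100 joint bins, averaging at least sixteen pixels each. The resulting bias is a few hundredths of a nat, against up to about 0.7 from matching nests and stroma alone. Spatial correlation makes chance matches stronger than that estimate suggests, but irregular nest outlines are unlikely to repeat across 400 µm, and the field holds only about fourteen map areas. A map lying wholly within one nest would be poorly constrained, though that would be evident in your overlay.

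Scores can also mislead when the overlap shrinks, or when blank glass or uneven illumination creates strong classes unrelated to the tissue pattern. Here every translation keeps the whole map inside the field, the tissue is unbroken, and the image is flat-field corrected, so none of these has much room to act.

That leaves changes a translation cannot describe. With the holders fixing orientation, even a residual degree of rotation moves the map's corners by only 5 µm. A size change of 2% during staining, a reasonable allowance for an adherent section, moves them by about 6 µm. Both are smaller than a tumour cell and would affect mainly boundary spectra that are already mixed.

The risk of a misregistration large enough to confuse nests with stroma, yet subtle enough to pass your overlay inspection, is low. Go ahead as planned.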